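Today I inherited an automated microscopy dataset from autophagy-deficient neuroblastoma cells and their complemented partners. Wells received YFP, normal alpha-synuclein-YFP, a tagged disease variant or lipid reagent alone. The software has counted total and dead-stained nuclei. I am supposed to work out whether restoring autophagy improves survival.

Before setting YFP to 100%, I should ask whether these cells tolerate it. Without autophagy, overexpression alone might kill them, and a depressed reference would erase the difference I am looking for. Normal synuclein is no safer an assumption.

I will compute live/total nuclei per well, then divide each construct's value, YFP included, by its own line's lipid-only mean. If YFP stays close to one in both lines, it can be my reference. If it drops, lipid-only remains the denominator and all three constructs go in the figure.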